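When a drug can reach an outcome by two routes, comparison with vehicle adds them together. Sleep researchers use ivermectin to silence mouse neurons fitted with an engineered channel. At high doses it also keeps mice awake without that channel, so the neurons can wrongly appear to promote sleep. The artifact repeats from mouse to mouse, as any real drug action would.

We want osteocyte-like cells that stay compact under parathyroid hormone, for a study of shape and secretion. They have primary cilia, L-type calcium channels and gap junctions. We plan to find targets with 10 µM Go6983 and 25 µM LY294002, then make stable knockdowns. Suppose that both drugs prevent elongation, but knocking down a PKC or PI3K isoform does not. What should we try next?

The targets were chosen solely by comparing drug with vehicle, which cannot say by which route a drug works. The kinases correspond to the silenced neurons, and lost elongation to lost sleep. The unintended route may be L-type channels, which both drugs reportedly affect. If so, working through further isoforms could waste months. Unlike the engineered channel, the kinases are native and come in families, so a target-free control is hard to make, and other drugs offer a quicker test.

Both hits may come from one off-target, and further replicates, viability stains or phosphorylation blots would not reveal it. Try a PKC pseudosubstrate and up to 1 µM wortmannin, replenishing the latter and verifying Akt suppression. See whether activating PKC with PMA induces elongation. Titrate nifedipine and diltiazem to block the channels directly. If only these two prevent elongation, make the channel your next knockdown, since high doses of channel blockers have off-targets too.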